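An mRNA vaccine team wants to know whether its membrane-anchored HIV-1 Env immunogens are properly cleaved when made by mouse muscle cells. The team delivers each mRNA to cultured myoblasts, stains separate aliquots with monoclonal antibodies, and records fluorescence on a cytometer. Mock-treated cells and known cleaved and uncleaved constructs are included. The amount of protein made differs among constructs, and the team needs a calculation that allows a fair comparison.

Each reading arises from background plus antibody bound to surface Env. After mock subtraction, the signal is roughly S = k × N × A, where k is detection brightness, N is the amount of Env, and A is antibody bound per Env under the staining conditions.

Dividing VRC01 by F105 cancels N and leaves a value proportional to A(VRC01)/A(F105). This tracks cleavage only while VRC01 binds well. Glycan shielding of the CD4 binding site can bring both terms near zero on cleaved Env, leaving mostly noise. Neutralization measures something different and does not guarantee a large A.

We therefore need a denominator whose A depends little on cleavage or on that site. Both 2G12 and PGT121 qualify, so stain with both and choose one that binds as marker M. Then calculate:

C = S(PGT151)/S(M)

U = S(F105)/S(M)

N cancels again, but C now reflects cleaved trimers and U reflects uncleaved or open Env. Retain constructs with high C and low U relative to controls normalized to M, irrespective of VRC01. Low values for both leave the question open. Neither score is a cleaved fraction, and few Envs support this approach, so verify by blotting surface Env.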